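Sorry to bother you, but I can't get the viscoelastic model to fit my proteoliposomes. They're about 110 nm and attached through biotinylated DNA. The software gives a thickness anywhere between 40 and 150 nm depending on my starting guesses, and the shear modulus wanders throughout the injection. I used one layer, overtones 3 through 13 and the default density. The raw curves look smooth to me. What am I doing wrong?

You're probably doing nothing wrong. The model assumes a uniform film, whereas tethered proteoliposomes dissipate largely through the flow around them, so even clean data can fit many parameter combinations.

1. I'd report Δf and ΔD directly, zeroed on the DNA layer, then fit ΔD = a|Δf|^0.85 for one overtone and compare samples by a. The exponent is approximate, so check the log-log slopes, and compare ΔD at equal Δf if they differ. Avoid extrapolating ΔD/(-Δf) to zero, since for tethered particles it keeps rising as coverage falls.
2. If you need a thickness, zero on the DNA layer and fit only the rinsed plateau. Keep the density near 1,000 to 1,050 kg/m³, start at 110 nm plus the tether length, and allow frequency-dependent viscoelasticity if available.
3. Refit from half and double that thickness. If the answers still differ, fix thickness using your measured size and call the modulus an effective layer value, since it isn't membrane stiffness.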